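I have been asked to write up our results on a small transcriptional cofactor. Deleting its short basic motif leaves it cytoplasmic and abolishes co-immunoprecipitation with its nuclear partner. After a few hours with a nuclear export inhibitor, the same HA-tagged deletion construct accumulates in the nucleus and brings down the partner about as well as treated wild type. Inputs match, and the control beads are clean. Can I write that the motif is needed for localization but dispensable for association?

A hasty write-up could dismiss a real binding site if the rescue came from an added nuclear localization signal, whose basic residues might replace the deleted ones in the complex. In that case I would mutate the native motif's third core residue and look for lost association in a protein that stays nuclear. But our rescue used an export inhibitor, so no substitute sequence was added. The protein associates without the motif once it is nuclear. I will write the usual conclusion, that the motif is dispensable for association under these conditions.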